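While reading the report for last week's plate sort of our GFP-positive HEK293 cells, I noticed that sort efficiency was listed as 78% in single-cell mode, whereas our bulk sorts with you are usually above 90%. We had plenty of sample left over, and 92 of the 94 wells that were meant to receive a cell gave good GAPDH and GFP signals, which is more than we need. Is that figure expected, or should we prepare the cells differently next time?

Yes, 78% is normal for single-cell mode, and I wouldn't change your preparation. Sort efficiency is the proportion of target events that the instrument actually sorts. Single-cell mode rejects a cell if another event is too close or if it sits near the edge of its droplet, so it discards more than a bulk sort does. The only cost is some extra sample, which you had to spare.

The figure that matters for your experiment is 92 of 94 wells, or about 98%, which is excellent. The other two could easily be a droplet that missed the buffer or a failed reaction.

If you ever have a scarce sample and need to recover more of it, I would try these in order:

1. Dilute the sample or lower the flow rate to give a few hundred events per second, so that fewer cells arrive close together.
2. Filter through a 35 to 40 micron mesh just before sorting, and use calcium- and magnesium-free buffer with 1 to 2 mM EDTA, since HEK293 cells tend to reaggregate.

For the next plate, keep the same settings, and seal, spin and freeze it promptly after sorting. I would only investigate if efficiency fell below roughly 50% at a similar event rate, or if you started seeing noticeably more empty wells.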